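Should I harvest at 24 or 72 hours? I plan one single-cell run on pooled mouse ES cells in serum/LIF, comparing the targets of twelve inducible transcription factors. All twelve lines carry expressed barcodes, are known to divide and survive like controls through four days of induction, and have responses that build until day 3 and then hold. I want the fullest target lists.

Best answer: Working out which cell carries which factor is the common headache, but your barcodes handle that.

The longer wait could raise a different concern, since effects sometimes erase themselves. Fat trapped in a fly larva's gut by blocking export, for instance, can be mostly gone a day later. For that to matter, something must remove the signal. In ordinary ES cell screens, potent factors act within a day and their cells then dwindle through death and slower division, making 24 hours the right first harvest.

Your lines have no growth or survival penalty, and their responses persist, so nothing removes either the cells or the signal. Take the single harvest at 72 hours, when the responses are fully developed.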